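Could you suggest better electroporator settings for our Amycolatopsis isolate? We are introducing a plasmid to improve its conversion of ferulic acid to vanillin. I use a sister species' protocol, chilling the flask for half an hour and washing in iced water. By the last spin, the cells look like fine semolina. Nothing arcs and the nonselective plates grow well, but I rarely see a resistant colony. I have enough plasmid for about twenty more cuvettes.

Test room-temperature washing before you change any settings. That semolina texture suggests aggregates, which probably restrict DNA access and experience the field unevenly. Chilling can promote them, whatever works for the sister species. Good nonselective growth offers little reassurance, because one survivor lets a whole aggregate form a colony.

1. Divide an unchilled culture in two. Treat one portion as usual, and give the other the same washes at room temperature.
2. View both microscopically before and after washing, since Amycolatopsis may already be tangled in the flask.
3. Bring them to equal density, give them the same brief time on ice, and deliver your current pulse with equal DNA. Include controls without plasmid.
4. Divide each colony count by the micrograms used and then by the fraction plated. Verify candidates by PCR.
5. Repeat with two more cultures, which brings the cost to six cuvettes' worth of plasmid.

This lead comes from sparse evidence in Nocardia and may not carry over. Adopt the warmer washes if they consistently give smoother suspensions and more transformants.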